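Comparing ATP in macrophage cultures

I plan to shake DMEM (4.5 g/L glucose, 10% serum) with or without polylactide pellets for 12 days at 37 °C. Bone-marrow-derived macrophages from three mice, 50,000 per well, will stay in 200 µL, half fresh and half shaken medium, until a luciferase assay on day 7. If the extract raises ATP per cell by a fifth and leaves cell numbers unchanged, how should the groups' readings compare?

We can start with the signal, which in the assay's linear range is proportional to cell number times ATP per cell. With equal numbers, a fifth more ATP gives a fifth more light.

Seven days without feeding does make us ask whether one group could run short of glucose. At 4.5 g/L we have about 25 mM, or 5 µmol per well, and cell-free shaking consumes essentially none. Taking a rough uptake of 0.05 to 0.2 pmol per cell per hour, 50,000 macrophages use about 0.4 to 1.7 µmol in 168 hours. That leaves around 16 mM or more. Even doubling the upper estimate leaves about 8 mM, so unequal consumption is unlikely to make fuel limiting.

Could the extract interfere with luciferase if we assay in the medium? Polylactide pellets hydrolyse slowly at 37 °C, and the little acid released is diluted and buffered by both medium and reagent. It is unlikely to obscure a 20% difference.

We should therefore expect extract wells to read about 1.2 times the controls after background subtraction, comparing within each mouse. A control reading of 100,000 units would correspond to roughly 120,000 with extract.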